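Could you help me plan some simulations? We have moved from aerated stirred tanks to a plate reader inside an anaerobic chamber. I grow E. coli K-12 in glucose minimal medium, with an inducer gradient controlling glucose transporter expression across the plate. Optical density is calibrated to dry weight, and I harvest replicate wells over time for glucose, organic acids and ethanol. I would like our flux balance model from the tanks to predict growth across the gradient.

Start by using your plates to replace the ATP maintenance fitted in the tanks. That fit absorbed whatever surplus ATP the model attributed to respiration. Expect total maintenance near 70 mmol/gDW/h for fast aerobic cells, but near 20 across your anaerobic gradient, with little dependence on growth rate. Merely shutting off oxygen would overcharge your fastest wells about threefold.

First, convert each inducer level's readings into specific rates. Close oxygen, remove the old maintenance terms, and fix growth and succinate at their measured values. Then adjust an ATP hydrolysis flux until minimum glucose uptake equals the observed uptake.

Next, fit those fluxes against growth rate, leaving slope and intercept free. The intercept becomes the maintenance reaction's lower bound. The slope, possibly almost zero, replaces growth-associated maintenance in the biomass reaction. Edit ATP, water, ADP, phosphate and protons together, and keep building-block ATP.

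Not every lab finds this pattern, so reserve acetate, ethanol and formate to check your predictions. If you later slow growth with a translation inhibitor, make a separate fit.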